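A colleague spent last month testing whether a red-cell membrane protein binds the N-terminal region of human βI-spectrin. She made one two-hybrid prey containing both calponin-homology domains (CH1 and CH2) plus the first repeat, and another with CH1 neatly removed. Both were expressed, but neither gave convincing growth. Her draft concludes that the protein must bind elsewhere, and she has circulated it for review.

Such negatives arise either when there is no site or when every prey retains something that suppresses binding. Both of hers contain the first CH2 helix, which can do that in β-spectrin. Before concluding, she should delete this helix from the shorter prey, leaving its other end unchanged. That small cut can make a marginal interaction strong. She should compare the pair across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. Any gain needs checking with bait point mutants and an equivalently cut paralogue, because opened folds can be sticky.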